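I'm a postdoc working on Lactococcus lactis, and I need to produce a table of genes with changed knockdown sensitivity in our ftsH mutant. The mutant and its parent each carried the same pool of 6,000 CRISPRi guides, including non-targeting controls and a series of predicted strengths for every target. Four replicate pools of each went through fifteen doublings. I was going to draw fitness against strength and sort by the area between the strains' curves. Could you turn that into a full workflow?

Keep your area ranking, add a comparison of fitted fitness at zero predicted strength, and put hits from either into the table.

To see why, imagine a target that the parent can barely afford to repress. Medium and strong guides drive it to the bottom of the assay in both backgrounds. The mutant could be considerably worse off with the mildest guides, yet that narrow gap would enclose almost no area.

Begin by expressing fitness as log2 fold change relative to your controls, with strengths rescaled between 0 and 1. For every target in each background, estimate the plateau B, steepness H and midpoint M in f(s) = B/(1 + exp(−H(s − M))). Check your software's defaults carefully. Anchoring the curve at the origin, requiring a positive midpoint or discarding flat, depleted profiles would hide the very genes at issue. A guide predicted to have zero strength may still repress.

Now compute A = mean[f_mutant(s) − f_parent(s)] and W = f_mutant(0) − f_parent(0) for all targets. If a series stops well short of zero, evaluate W at the mildest strength present in both backgrounds. Values below zero indicate extra cost to the mutant.

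Use posterior draws or a paired bootstrap, including replicate variation, for 95% intervals. Either interval clearing zero nominates a gene, however unremarkable the other score. Pool the A and W tests for false discovery correction, and give your table columns for direction and detecting score.

Then draw mutant-versus-parent scatterplots of mean fitness and of intercepts. If the whole cloud is displaced, assess genes relative to it, bearing in mind that a shared displacement can be biological. Trust W only where several mild guides agree and remain countable. Targets that bottom out everywhere in both strains require earlier samples or an "unresolved" entry.

The extra yield is uncertain because this approach has had little validation. Test your important targets singly with mild, strong and non-targeting guides. Look for a strain difference with the mild guide and poor growth of both with the strong one.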